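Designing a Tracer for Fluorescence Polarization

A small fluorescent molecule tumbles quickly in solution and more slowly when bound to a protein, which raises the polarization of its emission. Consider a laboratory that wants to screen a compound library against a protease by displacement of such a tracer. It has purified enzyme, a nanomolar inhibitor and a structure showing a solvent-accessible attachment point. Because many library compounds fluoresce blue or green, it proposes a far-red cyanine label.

Affinity must be established before wavelength is optimized. A label comparable in size to the inhibitor creates a new ligand, and tracers that differ only in dye can differ a hundredfold in potency, however exposed the attachment point.

Prepare a sulfonated rhodamine conjugate, such as Alexa488, alongside the cyanine. Compare both with the parent in one inhibition assay, including tracer-only wells, then titrate enzyme into each to obtain Kd under screening conditions. Adopt the far-red tracer only if it binds adequately. Support for preferring rhodamines is limited, and some weaken binding severely, so every conjugate requires measurement.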